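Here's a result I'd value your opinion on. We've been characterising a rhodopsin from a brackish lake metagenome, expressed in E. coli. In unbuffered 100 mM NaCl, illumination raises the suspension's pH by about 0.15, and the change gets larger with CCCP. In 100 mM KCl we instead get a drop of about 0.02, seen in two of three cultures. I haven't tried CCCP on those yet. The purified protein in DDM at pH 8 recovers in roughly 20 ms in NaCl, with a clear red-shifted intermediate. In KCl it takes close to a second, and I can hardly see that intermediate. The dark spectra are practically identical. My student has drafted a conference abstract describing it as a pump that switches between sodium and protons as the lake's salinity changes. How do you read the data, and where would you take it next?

This looks like an outward sodium pump similar to KR2. Proton pumping in KCl is plausible but unproven, and the data don't support a switch driven by lake salinity.

Alkalinisation enhanced by CCCP indicates passive proton uptake as another ion is pumped. Since chloride is the same in both salts, sodium is the obvious candidate. The fast cycle and red-shifted, O-like intermediate agree, and identical dark spectra are expected because these pumps take up the transported sodium after excitation. The faint O signal in KCl doesn't demonstrate proton pumping, since its amplitude can change without a change in transport.

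The ecological claim has two problems. The pump takes its ions from the cytoplasm, whose composition the cell regulates. Also, brackish water typically contains tens to hundreds of millimolar sodium, far from your sodium-free condition. With a cycle 50 times slower, any proton pumping may simply be what happens when the preferred substrate is missing.

I'd take it forward in this order:

- Repeat the KCl assay on thoroughly washed cells, with and without 10 µM CCCP, alongside empty-vector controls. Real proton pumping should disappear with CCCP, whereas lamp or electrode artefacts will persist. Use a heat filter and matched starting pH, since 0.02 is close to drift.
- Confirm the sodium assignment with sodium sulfate, which should preserve the signal, and 30 mM tetraphenylphosphonium, which should largely abolish it.
- Titrate NaCl from about 0.01 to 100 mM by flash photolysis at pH 6, 7 and 8, holding ionic strength constant with N-methyl-D-glucamine (NMG) chloride. The M decay rate near 400 nm lets you estimate where sodium and any proton uptake compete equally. Avoid NaOH when making these buffers.
- Compare KCl with NMG chloride at equal sodium, pH and ionic strength. KR2 can pump potassium weakly, though the evidence is mixed and yours may differ. Extra O signal in KCl would make potassium a candidate substrate.
- If the sodium/proton crossover falls near plausible cytoplasmic conditions, test transport across the lake's salinity range, ideally measuring internal sodium too.

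For the abstract, I'd suggest: "We describe a rhodopsin from a brackish lake metagenome whose transport behaviour and sodium-dependent photocycle indicate light-driven outward sodium pumping." If the CCCP test works before the deadline, add that it pumps protons weakly in KCl.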